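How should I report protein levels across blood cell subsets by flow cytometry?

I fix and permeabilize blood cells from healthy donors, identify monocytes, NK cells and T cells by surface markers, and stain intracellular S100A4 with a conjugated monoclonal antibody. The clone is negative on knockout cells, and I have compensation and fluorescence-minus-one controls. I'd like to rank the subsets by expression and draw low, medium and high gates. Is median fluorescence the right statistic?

Most people would rank the subsets by median fluorescence, but that assumes your clone detects the same fraction of the protein in each. Knockout validation establishes only specificity. Fixation, calcium binding or partner proteins might mask an epitope in one subset, making it dim despite abundant protein. More donors would reproduce the error, and percentile gates would preserve it.

Confirm the order with an independent antibody before calling it expression.

1. Co-stain samples from several donors with a second specific antibody, preferably from another host and against a different epitope. Titrate both, compare each alone with the combination to detect competition, and swap fluorophores to exclude channel effects.

2. Gate subsets using the surface markers. Subtract each subset's background from the compensated signals to obtain A and B for every cell. These are whole-cell signals, so they also reflect cell size.

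3. For events clearly above background, calculate d = log2(A/median A) − log2(B/median B). Take the medians across all the subsets together within each tube.

4. Plot d against subset and forward scatter, and estimate confidence intervals with donors as replicates. Subsets separated by one unit have relative levels on which the antibodies disagree twofold. A good overall correlation is insufficient, since it can conceal a small discordant population.

5. Draw your three gates separately for each antibody, cross-tabulate the assignments and rerun the subset comparison. This is the key test. Accept a difference when both antibodies give its direction and disagree by much less than its size. Even then, you have not established linearity.

6. If they conflict, neither average them nor prefer the brighter clone. Try mass spectrometry of sorted subsets. Transcript counts provide only indirect support.

These are reasoned precautions rather than a validated protocol. The evidence is thin, and the frequency of such discrepancies is unknown. Without confirmation, name your clone, describe subsets as more or less intensely labeled with it, and say that detection could explain the difference.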